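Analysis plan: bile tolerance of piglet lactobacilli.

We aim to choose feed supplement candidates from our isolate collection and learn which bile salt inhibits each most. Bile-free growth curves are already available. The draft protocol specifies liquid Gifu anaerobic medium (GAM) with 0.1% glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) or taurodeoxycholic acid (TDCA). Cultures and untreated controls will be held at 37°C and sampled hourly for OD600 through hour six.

The GDCA arm will be amended to 0.05% so that it can be sampled throughout. GAM cultures at the drafted concentration can solidify during incubation, leaving errors that analysis cannot remove. The other arms will retain 0.1%. This includes TDCA, whose shared deoxycholate core does not bring the same handling problem.

Because solidification is sparsely documented, we will verify hourly that every condition pours and pipettes during a six-hour pilot, with and without bacteria. Any condition that thickens will be piloted again at a lower concentration. Readings from thickening cultures will be marked invalid, and colony counts will not replace them, since those also require representative aliquots.

The outcome at each hour will be 100 × (treated OD600 − its blank) / (control OD600 − its blank). We will report this as relative turbidity and claim killing only with supporting counts from fluid cultures.

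Unequal doses would confound a toxicity ranking, so that ranking will use an additional series with all four salts at about 1 mM.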